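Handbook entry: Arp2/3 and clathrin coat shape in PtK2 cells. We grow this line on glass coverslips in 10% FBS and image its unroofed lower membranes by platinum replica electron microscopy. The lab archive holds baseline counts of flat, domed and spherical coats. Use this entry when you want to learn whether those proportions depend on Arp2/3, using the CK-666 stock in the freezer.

1. Switch to 0.1% FBS for about 18 hours. Dosing in 2–10% serum leaves abundant branched actin and understates Arp2/3's contribution.
2. Apply 200 µM CK-666 for 4 hours, keeping FBS at 0.1% for the same reason.
3. Starve a matched DMSO group as your baseline, because low serum itself enlarges flat coats.
4. Unroof cold and fix immediately, because branches regrow quickly after drug removal.
5. Score coats touching branched actin in every group's micrographs. Controls should retain networks and most treated coats should lack them. Otherwise, unchanged shapes are inconclusive.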